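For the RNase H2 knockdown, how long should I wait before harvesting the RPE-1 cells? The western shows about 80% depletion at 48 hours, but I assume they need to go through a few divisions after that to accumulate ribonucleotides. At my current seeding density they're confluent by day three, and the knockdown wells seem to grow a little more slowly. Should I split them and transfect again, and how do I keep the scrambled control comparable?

I'd split, transfect again and harvest about five days after the first transfection. Ribonucleotides accumulate through replication, and this allows roughly two to three doublings after depletion.

1. At 48 hours, count and reseed both conditions at about 10 to 15% confluence, reverse transfecting with your original siRNA dose. RPE-1 cells arrest when crowded, so use larger dishes and aim to stay below 80%.
2. Give the scrambled control identical transfections, splits and medium changes. Seed it at two densities, one matched and one about a third lower, so you can harvest on the same day at similar confluence.
3. Collect on days four, five and six the first time, then adopt the earliest day with a clear signal. Save cells for a western at each harvest.
4. Calculate population doublings from your counts. A short EdU pulse in a parallel well will show whether the knockdown cells are still replicating.

Mild slowing is expected, since RNase H2 loss can activate p53. If growth stalls, harvest earlier, as waiting will add little. The remaining 20% of enzyme may also remove many ribonucleotides, so if the signal stays weak, try a stronger siRNA and include knockout DNA as a positive control before extending the experiment.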